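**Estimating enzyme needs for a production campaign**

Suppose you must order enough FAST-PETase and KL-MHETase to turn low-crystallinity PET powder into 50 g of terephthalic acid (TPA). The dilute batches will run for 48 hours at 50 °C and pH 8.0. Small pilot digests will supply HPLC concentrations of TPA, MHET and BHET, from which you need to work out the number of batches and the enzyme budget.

The usual shortcut is to scale up the dose that clears MHET in a one-day pilot, but this mistakes purity for breakdown. Free KL-MHETase reduces 24-hour conversion while cleaning up the product. An intermediate dose overtakes FAST-PETase alone only at 36 to 48 hours, so one-day figures misjudge both recipe and batch count.

**Fix the pilot.** Budget for one KL-MHETase per three FAST-PETase molecules. Because outcomes differ among labs, confirm this before ordering. At fixed FAST-PETase, run triplicates without KL-MHETase and at molar ratios of 1:3 and 1:1, sampling at 24 and 48 hours.

**Choose the recipe.** Conversion equals 192.2 g/mol times the combined moles of TPA, MHET and BHET, over the grams of PET charged. Take the highest 48-hour value. If FAST-PETase alone wins, pilot adding KL-MHETase after digestion.

**Size the order.** Grams of TPA per batch equal PET mass × conversion × TPA's molar fraction of the products × 166.1/192.2. Divide 50 g by this, allow for recovery losses, round up, and order enzyme for that many batches.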